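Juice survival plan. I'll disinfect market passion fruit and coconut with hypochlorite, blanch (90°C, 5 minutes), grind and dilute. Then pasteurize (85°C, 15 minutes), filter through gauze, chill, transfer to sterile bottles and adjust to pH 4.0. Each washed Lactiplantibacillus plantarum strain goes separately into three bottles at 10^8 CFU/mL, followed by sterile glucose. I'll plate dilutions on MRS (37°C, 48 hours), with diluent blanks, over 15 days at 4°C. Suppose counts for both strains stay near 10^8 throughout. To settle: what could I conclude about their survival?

I'm asking myself what an MRS count takes for granted. It works best on an evenly dispersed culture in which the organism of interest dominates, since the medium also grows other lactic acid bacteria and some yeasts. Market fruit certainly carries those, so could they stand in for the added strains?

They would first have to survive hypochlorite, blanching and 15 minutes at 85°C. That last step alone is far more than vegetative lactic acid bacteria or ordinary yeasts tolerate, even allowing for some protection by coconut fat. Gauze and pH adjustment could reintroduce a few, and diluent blanks would not reveal them. But contaminants would need to reach around 10^7 CFU/mL to affect the count noticeably, and 10^8 to conceal a die-off. From a small start at pH 4.0 and 4°C, that is implausible within 15 days, particularly with timing that keeps the curve flat. Surviving spores would hardly grow under those conditions either. Plating uninoculated juice would document the background, but I don't think the interpretation depends on it.

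The method also assumes that the sample mixes evenly and doesn't inhibit growth on the plate. This drink contains pulp, fat and acid, so cells could settle or cling to particles. Filtering before inoculation avoids losing cells on the gauze, and shaking before sampling should leave only modest scatter. At the roughly millionfold dilution needed for counting, carried-over acid and fruit inhibitors are negligible. Because L. plantarum grows very little at this temperature and pH, I also wouldn't expect multiplication to hide substantial death.

I would conclude that both strains survive well, remaining culturable at about 10^8 CFU/mL for 15 days at 4°C in this glucose-supplemented, pH 4.0 drink, with no loss detectable within plating precision. That conclusion covers this formulation and storage period, and the plan supports it as written.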